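At 50 nanometres' resolution, a protein on the edge of a clathrin-coated pit can blur into the caveola, another kind of membrane pit, next door. It is then scored as a caveolar protein. The safeguard is to label clathrin too and examine caveolae that lie well clear of it.

Phytoplankton grown in selenite pose a chemical version of the problem. Saline rinses leave some stuck outside the cells, and extraction adds it to the internal pool, so analysts wash with phosphate first. Both measurements draw the boundary too generously and take in something adjacent.

Exercise.

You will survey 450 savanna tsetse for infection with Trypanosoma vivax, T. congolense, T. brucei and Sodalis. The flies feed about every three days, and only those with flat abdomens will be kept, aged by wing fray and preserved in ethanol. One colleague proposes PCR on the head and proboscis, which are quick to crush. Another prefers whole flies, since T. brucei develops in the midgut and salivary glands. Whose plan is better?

Solution. Ask what else falls within the sampled boundary, because it will be added to the count. A whole fly encloses the remains of its meals, equivalent to the neighbouring pit or the surface selenite. Parasites in those remains would raise apparent infection. As gut contents can't be rinsed off, follow the microscopist and sample clear of them.

The first plan is better. Ingested trypanosome DNA reportedly disappears from heads within 24 hours but lasts up to eight days in abdomens, so even flat ones are suspect. These timings are preliminary. Heads yield all four organisms, and several percent can carry T. brucei DNA, although dissection typically finds under 1% of flies with gland infections. Remove head and proboscis with a fresh blade, freeze, crush, column-purify into about 60 µL, and run ITS1 and Sodalis haemolysin PCRs.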